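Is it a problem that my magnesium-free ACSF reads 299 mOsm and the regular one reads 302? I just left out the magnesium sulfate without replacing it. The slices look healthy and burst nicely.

No, that's fine. Leaving out 1 to 2 mM magnesium sulfate should lower the reading by about 2 to 3 mOsm, just as you found. A 1 percent difference is also close to the repeatability of many osmometers, and well below the shifts normally used to alter excitability. Omitting the salt without replacement is standard practice, so there is no need to add sucrose or extra NaCl.

With healthy slices that burst well, I'd keep the recipe. A few habits will help keep the bursting consistent between days:

1. Use the same water source and grade of salts, since trace magnesium varies and even micromolar amounts affect NMDA receptors.
2. Keep flow rate and temperature constant, and note the delay from switching solutions to the first burst, because magnesium washes out of tissue gradually.
3. Start any drug application at a consistent time after bursting stabilizes, with time-matched controls, since the pattern and its drug sensitivity can change during long exposures.

Carry on measuring each batch as a check for mixing errors, and investigate if one falls more than about 10 mOsm from your usual value. In your methods, describe the solution as "nominally magnesium-free ACSF" and state that magnesium sulfate was omitted without substitution.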